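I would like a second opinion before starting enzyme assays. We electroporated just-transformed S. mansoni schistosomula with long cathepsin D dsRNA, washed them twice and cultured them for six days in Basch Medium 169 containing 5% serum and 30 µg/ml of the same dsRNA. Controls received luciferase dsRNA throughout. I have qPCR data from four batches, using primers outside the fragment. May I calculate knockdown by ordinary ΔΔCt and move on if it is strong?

Yes. Washing causes trouble when it ends the exposure, since these larvae respond mainly to sustained soaking, probably through feeding. Gut transcripts then fall by no more than about 15% and tegument transcripts by about half, compared with over 75% during a soak. Your culture medium supplied a full dose after the washes, so that concern does not apply.

Subtract control ΔCt from treated ΔCt within each batch, average the differences, and report 1 − 2^(−ΔΔCt) with its confidence interval. Reports from different groups are mixed, so confirm strong knockdown in your own values, then start the assays.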